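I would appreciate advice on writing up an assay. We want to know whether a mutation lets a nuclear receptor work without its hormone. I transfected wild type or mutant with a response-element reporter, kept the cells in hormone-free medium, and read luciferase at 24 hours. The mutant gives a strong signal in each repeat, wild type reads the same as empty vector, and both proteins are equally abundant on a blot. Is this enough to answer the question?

Yes, keep your 24-hour data. Late readings hide differences when both variants activate the reporter and the weaker catches up at saturation. Your wild type remains at baseline, so that convergence has not occurred, and an earlier harvest is unnecessary. Divide each signal by its matched empty-vector control, compare log inductions across independent transfections, and show the blot alongside. Report that the mutant activates the reporter without added hormone, giving the cell line, plasmid dose and time.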